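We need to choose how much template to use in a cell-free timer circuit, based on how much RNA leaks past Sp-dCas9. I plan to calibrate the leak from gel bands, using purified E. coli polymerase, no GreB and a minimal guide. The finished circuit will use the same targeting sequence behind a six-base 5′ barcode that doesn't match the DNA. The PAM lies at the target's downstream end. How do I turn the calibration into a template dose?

Full-length bands arise when polymerase pushes through dCas9, here from the PAM-distal side. Six unpaired 5′ bases can make that easier, so your calibration could understate the circuit's leak. Remove the barcode. If a plain guide's roughly 40% leak is excessive, prepend the reverse complement of its first six or seven bases, which gives about 10% at the one target where these effects are established. Measure the leak fraction with your final guide, then set the dose to the allowed RNA leak divided by that fraction and by unblocked yield per unit of template.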